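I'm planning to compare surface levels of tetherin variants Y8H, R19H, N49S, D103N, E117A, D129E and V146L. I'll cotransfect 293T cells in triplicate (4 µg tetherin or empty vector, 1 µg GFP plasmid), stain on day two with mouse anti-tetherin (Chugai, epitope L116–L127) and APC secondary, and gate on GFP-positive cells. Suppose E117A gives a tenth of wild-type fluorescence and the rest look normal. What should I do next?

My first question is what lets APC fluorescence stand in for surface protein. Antibody staining is established on wild-type tetherin, and comparing samples assumes that every molecule binds the antibody equally well. That is reasonable when only abundance changes, but here I'm changing the antigen itself.

The epitope runs from L116 to L127, and E117A is the only substitution inside it. Replacing a charged glutamate with alanine could remove an important antibody contact. To explain the result, it would need to cut the antibody retained after washing by about tenfold, which is well within the reach of a single epitope substitution. D129E lies just outside, is conservative and stains normally, so it gives me no similar concern. GFP gating tells me the cells were transfected, but says nothing about recognition.

Could E117A really misfold or be held inside the cell? It could, since it lies in the coiled-coil ectodomain. But alanine is generally well tolerated in helices, and having the only dim variant be the only one within the epitope makes lost binding the likelier explanation. Repeating the stain, permeabilizing the cells or blotting with the same antibody would carry the same ambiguity.

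So I'd next restain E117A, wild type and empty vector with an antibody known to bind elsewhere on the ectodomain, or with a polyclonal against the whole ectodomain. Alternatively, I'd put the same internal extracellular tag into both constructs, avoiding the C terminus because it is processed for GPI anchoring. I expect E117A to look close to wild type, which would show that the Chugai signal reflected epitope loss. Only if it stays low would I investigate total expression and trafficking. Until then, I'd record it as reduced Chugai antibody binding, with surface level undetermined.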